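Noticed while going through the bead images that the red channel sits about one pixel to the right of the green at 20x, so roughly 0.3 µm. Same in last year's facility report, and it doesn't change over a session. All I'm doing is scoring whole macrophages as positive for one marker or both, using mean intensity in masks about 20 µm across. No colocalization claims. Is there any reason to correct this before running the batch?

No, go ahead and run the batch. A 0.3 µm shift is only 1.5% of the width of a 20 µm mask, so about 98% of the area still overlaps. The effect on mean intensity should be tiny compared with the variation between macrophages, and only cells already sitting on your threshold could plausibly change category.

A small, stable offset like this is normal, and usually comes from slight differences in filter alignment or other optics between channels. Its agreement with last year's report is reassuring.

Use the same masks for both channels, subtract background and set your positivity thresholds from negative controls as usual. Note the offset in your methods and keep the bead images, which would let you register the channels if you later want to measure puncta or pixel colocalization.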